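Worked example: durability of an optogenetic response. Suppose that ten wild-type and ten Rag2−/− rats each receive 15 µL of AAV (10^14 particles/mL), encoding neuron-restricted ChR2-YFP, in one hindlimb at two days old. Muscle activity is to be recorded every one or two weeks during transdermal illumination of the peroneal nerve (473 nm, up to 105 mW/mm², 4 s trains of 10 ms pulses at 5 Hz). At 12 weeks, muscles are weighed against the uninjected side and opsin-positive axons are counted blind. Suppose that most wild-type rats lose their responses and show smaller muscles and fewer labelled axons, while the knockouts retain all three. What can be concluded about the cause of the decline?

A fading response on its own could mean that growing tissue blocks more light, or that the transgene has been silenced. Your other measurements help separate these from injury. Poor light penetration would not remove labelled axons, and silencing would not ordinarily shrink the muscle. The knockouts also grow and still respond. Fewer labelled axons together with atrophy point to damage to the transduced motor units.

Direct toxicity from ChR2 overexpression or repeated illumination is also worth considering. To explain the result, though, it would have to spare knockouts that received the same vector and light and kept expressing the opsin. That is unlikely unless the groups differ substantially in genetic background or initial expression, which you can check from their pedigrees and early response thresholds. Nor does injection at two days guarantee tolerance, so the young age is no reason to exclude immunity.

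You can reasonably conclude that the decline depends on adaptive immunity, since Rag2−/− rats lack mature T and B cells. The likeliest explanation is immune attack on transduced motor neurons or their axons, followed by denervation atrophy. The persistent ChR2-YFP protein is the leading candidate target, but this comparison does not distinguish ChR2 from YFP or capsid, or T cell killing from antibody effects. Identifying the antigen would take YFP-only and non-expressing vector groups, and showing that the neurons actually died would take motor neuron counts independent of the label.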